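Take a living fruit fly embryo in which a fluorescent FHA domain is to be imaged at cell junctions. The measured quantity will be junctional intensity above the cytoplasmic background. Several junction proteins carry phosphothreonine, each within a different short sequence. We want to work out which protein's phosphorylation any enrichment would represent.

Change each candidate's phosphoacceptor threonines to alanine separately, then image against wild type, confirming by blot that the others remain phosphorylated. The reason is that, below saturation, enrichment is roughly proportional to the sum of each target's accessible phosphorylated concentration divided by its dissociation constant. A motif supplies only part of that denominator. In pneumococcus, one substrate dominates, outside residues contribute, and motif swapping weakens recruitment without redirecting it, so treat fly motifs as clues. Removing a phosphosite removes its term regardless of why it is large. Assign the signal to the site whose loss erases most junctional enrichment.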